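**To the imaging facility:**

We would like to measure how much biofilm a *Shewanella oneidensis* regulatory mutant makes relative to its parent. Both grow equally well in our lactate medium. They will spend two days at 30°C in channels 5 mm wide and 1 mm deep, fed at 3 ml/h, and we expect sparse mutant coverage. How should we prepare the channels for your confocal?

**Reply:** A general growth defect would be most people's concern, but your matching growth answers that.

I would look instead at the assumption that everything found in a place belongs there. Whenever a method gathers bystanders with its target, the target gets the credit. Vesicles collected from infected cultures, for instance, come with virus particles, whose RNA is then taken for vesicle cargo. Your bystanders are settled bacteria, which roughly 1 mPa of shear may not shift. They could supply much of the mutant's signal and disguise a severe defect as a partial one.

Please finish growth with a flush. There is no universal setting, so use spare parent channels to find a faster flow and a duration that remove drifting cells without ripping the biofilm. Apply these to every channel, using medium at 30°C. Then drop back to 3 ml/h and stain with SYTO 9 and propidium iodide, so that we can check whether the retained clumps are alive.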